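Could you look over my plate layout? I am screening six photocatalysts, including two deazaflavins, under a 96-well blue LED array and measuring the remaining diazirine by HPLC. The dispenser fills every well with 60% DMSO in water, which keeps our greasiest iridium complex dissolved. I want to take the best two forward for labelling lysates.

Most people would start with one solvent across the plate, but yours handicaps the deazaflavins. Lit deazaflavin turns DMSO into dimethyl sulfone, speeding its own destruction, so you could discard a good catalyst.

Fill those wells with PBS instead, allowing only stock carryover of about 2% DMSO. Keep the cosolvent for the insoluble complexes, and add a water-soluble iridium analogue in PBS for a direct comparison. Evidence across different deazaflavins is thin, so run yours in both media. Give the buffer wells most weight, because they better resemble your lysates.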